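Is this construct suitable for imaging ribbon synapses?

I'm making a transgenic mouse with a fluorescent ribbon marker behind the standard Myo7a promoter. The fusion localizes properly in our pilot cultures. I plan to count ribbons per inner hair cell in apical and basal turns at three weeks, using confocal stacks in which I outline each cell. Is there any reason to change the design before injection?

Rejecting this promoter because you need the basal turn would cost you an unnecessary rebuild. Its weakness concerns outer hair cells. It follows the canonical Myo7a isoform, so it is faint in apical outer hair cells and essentially off in basal ones, which probably use another start site. Targeting those cells calls for a different promoter.

You are counting in inner hair cells, where it is strong, and your outlines will exclude any labeled neighbors. Keep the design, inject, and screen the lines for expression at three weeks as usual.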